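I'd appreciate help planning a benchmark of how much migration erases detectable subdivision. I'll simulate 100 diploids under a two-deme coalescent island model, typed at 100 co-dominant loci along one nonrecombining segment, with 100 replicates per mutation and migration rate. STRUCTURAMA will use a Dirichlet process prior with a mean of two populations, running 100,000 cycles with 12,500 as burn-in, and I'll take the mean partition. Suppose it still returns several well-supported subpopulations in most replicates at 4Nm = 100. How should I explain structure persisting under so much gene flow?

Let's draw the ancestry of one replicate. With no recombination, all 100 loci sit on a single genealogy of 200 chromosomes. Mutations on its deep branches mark the same sets of chromosomes at many loci, producing strong linkage disequilibrium even under random mating.

STRUCTURAMA assumes that loci are independent within populations, so it can explain those associations only by splitting the sample. If our tree has two deep clades, A and B, our diploids fall into AA, AB and BB classes, and each can look like a population. We have effectively counted one locus 100 times, which makes the support look overwhelming.

Could ordinary sampling noise or the prior do this? A prior mean of two might encourage occasional extra clusters, but with independent loci it would rarely give several strongly supported ones. Could real subdivision remain? At 4Nm = 100, we expect FST of roughly 0.01 or less, which is too weak to explain this result, especially with only two demes. Longer chains would simply fit the same mistaken model more precisely.

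We should explain the clusters as haplotype lineages produced by complete linkage, and we should not claim that subdivision survived migration. We can confirm this by comparing assignments with the true demes and the simulated tree, and by running a single panmictic population with the same nonrecombining segment, which should also split. For the benchmark, we should simulate each locus on an independent genealogy and score recovery of the true demes. At this migration rate, we would then expect mostly one cluster.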